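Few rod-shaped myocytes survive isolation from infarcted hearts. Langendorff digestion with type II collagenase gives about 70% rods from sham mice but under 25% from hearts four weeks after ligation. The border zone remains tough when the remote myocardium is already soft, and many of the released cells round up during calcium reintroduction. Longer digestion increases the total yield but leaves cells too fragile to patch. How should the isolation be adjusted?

You are probably overdigesting the well perfused remote myocardium while waiting for a fibrotic border zone that receives little enzyme. Stop perfusion when the remote wall softens, then treat the regions separately.

- Cut away the scar and put the remote tissue straight into stop buffer containing 5 to 10% serum or 1% BSA.
- Mince the border zone and give it another 5 to 15 minutes in fresh collagenase at 37°C. Collect released cells into stop buffer every 3 to 5 minutes.
- Triturate gently with a wide bore pipette, filter at about 200 µm and let the rods settle by gravity for 10 minutes.
- Restore calcium through roughly 0.1, 0.2, 0.5 and 1 mM, allowing 5 to 10 minutes each, because failing myocytes overload easily. Including 10 mM BDM helps, but wash it out thoroughly before patching.

Count rods from each region before and after calcium. Poor counts beforehand suggest ischaemia or digestion damage, while losses afterwards call for a slower ladder and less enzyme exposure.

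If remote cells remain poor, check perfusion. Adhesions slow excision, so heparinise, aim to cannulate within three minutes and use a constant flow of about 3 mL/min. If perfusion stays uneven, try direct ventricular injection with the aorta clamped. Process matching sham regions similarly, since digestion itself can alter currents.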